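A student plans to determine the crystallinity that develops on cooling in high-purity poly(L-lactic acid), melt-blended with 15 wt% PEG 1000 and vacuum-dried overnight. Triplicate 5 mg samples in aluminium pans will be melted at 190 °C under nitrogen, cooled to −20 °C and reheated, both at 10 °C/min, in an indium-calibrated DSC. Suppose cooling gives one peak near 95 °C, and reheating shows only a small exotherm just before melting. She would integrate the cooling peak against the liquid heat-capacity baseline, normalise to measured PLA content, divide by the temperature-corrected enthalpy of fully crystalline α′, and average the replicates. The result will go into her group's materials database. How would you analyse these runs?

Integrating the cooling peak suits the question, because it avoids the reorganisation that complicates melting on reheating. PEG 1000 crystallises far below 95 °C and should not contribute to that peak. Drying and nitrogen limit degradation, normalising to measured PLA content handles dilution, and the absence of a large cold-crystallisation peak suggests that crystallisation was largely complete. Correcting the reference enthalpy for temperature is also appropriate.

The less secure step is choosing α′. The rule that α′ forms below roughly 100 °C and α above roughly 120 °C describes neat PLLA, and reflects how readily its chains can pack in an orderly way. Adding 15% of a short, miscible PEG lowers the glass transition, increases mobility and somewhat depresses the melting point. The boundary between the forms can consequently move downward, so a peak at 95 °C may represent mainly α or a mixture.

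The small exotherm before melting appears to support α′, since its conversion to α produces such a feature. However, a minority of α′, or recrystallisation of thin, imperfect crystals, could do the same. Nor does a single cooling peak establish a single form. The distinction matters because the reference enthalpies near 95 °C are roughly 80 J/g for α′ and 105 J/g for α. Using the former for mostly α material would overstate crystallinity by roughly 30% in relative terms, equally in every replicate.

The runs should be integrated as planned, with one precaution: identify the crystal form by wide-angle X-ray diffraction on a sample given the same melting and cooling programme, without reheating through the transition, before choosing the denominator. Until then, or if the pattern is mixed, the defensible database entry is the enthalpy per gram of PLA with crystallinity bracketed by the two values. Substantial α content seems fairly likely, though these DSC traces cannot establish it.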